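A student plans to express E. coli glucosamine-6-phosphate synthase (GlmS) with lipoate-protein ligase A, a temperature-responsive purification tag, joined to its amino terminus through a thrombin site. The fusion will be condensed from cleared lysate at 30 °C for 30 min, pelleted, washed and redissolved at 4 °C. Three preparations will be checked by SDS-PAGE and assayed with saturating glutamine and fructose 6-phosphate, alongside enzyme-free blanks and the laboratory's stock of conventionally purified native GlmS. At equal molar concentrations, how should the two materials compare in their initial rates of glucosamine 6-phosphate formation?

GlmS hydrolyses glutamine in its amino-terminal domain and channels the ammonia to fructose 6-phosphate in its synthase domain. The glutaminase nucleophile is Cys1, exposed when the initiator methionine is removed, and its free alpha-amino group participates in catalysis.

A bulky tag might hinder folding or substrate access, but many enzymes tolerate one on a linker. Here the attachment point is decisive, because any amino-terminal extension locks that essential amino group in a peptide bond.

The fusion should therefore form little or no glucosamine 6-phosphate, with all three preparations close to the blanks, while native GlmS is fully active. It may still condense, redissolve and look clean on SDS-PAGE, and saturating substrates cannot compensate for the missing catalytic group.

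Thrombin treatment is unlikely to rescue it, since the usual site leaves Gly-Ser ahead of the cysteine. The student should use a junction that releases an exact Cys1 terminus, such as SUMO placed directly before it, then cleave under reducing conditions and remove the tag before comparing rates.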